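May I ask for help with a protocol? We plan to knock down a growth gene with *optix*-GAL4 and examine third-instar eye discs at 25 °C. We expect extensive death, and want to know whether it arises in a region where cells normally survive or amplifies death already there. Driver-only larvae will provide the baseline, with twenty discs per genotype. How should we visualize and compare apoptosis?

**Reply:** Your two explanations predict much the same thing in the perturbed sample, so the decision rests on the quiet one. That is where a measurement is least trustworthy. A striking experimental result makes the method look sensitive, although it says little about whether weaker events would register.

If your marker sees the knockdown's death but overlooks the driver-only death, you will announce a new site of apoptosis when you may have enlarged an existing one.

Anti-cleaved Caspase-3 can produce that contrast, because good labeling of induced death doesn't ensure labeling of normal death. Anti-cleaved Dcp-1 can show apoptotic progenitors in normal discs just anterior to the furrow, within the territory you are targeting. Not every lab finds them, and the discrepancy is unresolved, so examine your driver-only discs first.

Stain with Dcp-1 at 1:200 plus phalloidin, and run Caspase-3 on separate siblings, as both are rabbit antibodies. For each genotype, record where the signal lies and what fraction of the anterior eye field it covers, without changing the settings or threshold. If controls show a band, silencing *reaper*, *hid* and *grim* together should nearly eliminate it. If both markers leave them blank, say that the knockdown increases detectable apoptosis, and stop short of saying that cells there normally never die.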